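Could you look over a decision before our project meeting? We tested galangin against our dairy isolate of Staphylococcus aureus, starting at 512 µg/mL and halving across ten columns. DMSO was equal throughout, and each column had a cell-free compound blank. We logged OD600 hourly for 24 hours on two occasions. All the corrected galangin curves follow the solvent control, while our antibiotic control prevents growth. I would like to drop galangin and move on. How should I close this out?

The usual approach is to drop a compound when bacteria grow at the highest dose, and its weakness is that some flavonols work only in a narrow interval below that dose. That matters when lower concentrations were skipped or left unread. Your ten columns cover every twofold step down to 1 µg/mL, and all of them grew normally. Your hourly readings also show no temporary suppression. You can drop galangin for this isolate.

Enter the result as "MIC > 512 µg/mL at 24 hours, with no inhibition across 1–512 µg/mL." Add the isolate, broth, inoculum and DMSO concentration, and archive both runs with their blanks and controls. No additional galangin plates are needed for this decision.

At the meeting, keep the conclusion specific to your isolate and conditions. Flavonol findings are mixed between laboratories, so a colleague working with another strain should test it directly. Then move to your next compound using the same plate layout, again examining every column before making the call.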